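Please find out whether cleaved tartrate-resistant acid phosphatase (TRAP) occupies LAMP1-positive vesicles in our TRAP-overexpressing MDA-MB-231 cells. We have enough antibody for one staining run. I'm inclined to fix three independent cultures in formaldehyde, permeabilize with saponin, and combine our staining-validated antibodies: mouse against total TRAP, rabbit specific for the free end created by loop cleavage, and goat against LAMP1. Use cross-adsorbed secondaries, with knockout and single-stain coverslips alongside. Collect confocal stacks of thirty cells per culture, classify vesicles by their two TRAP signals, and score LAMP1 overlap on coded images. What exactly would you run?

The rabbit antibody recognizes an end that exists only after cleavage, so I have a direct signal for cleaved TRAP and don't need to infer it from the relative brightness of two antibodies with different affinities. The mouse and rabbit antibodies might hinder each other on the same molecule, but a vesicle should hold many copies, and I'd expect dimming at worst. A vesicle showing only total TRAP will mean that cleavage was undetected there.

Could my controls look clean for the wrong reason? Knockout cells lack the bright total-TRAP signal as well as the cleaved form, so they cannot reveal bleed-through from it. The single stains cover that, including spill from LAMP1. Knockouts also lack precursor, so they cannot establish cleavage specificity, but that rests on the antibody's existing validation, which I have no reason to doubt. They do retain lysosomes, making them a fair test of the autofluorescence or sticking that could mimic my result. Cross-adsorbed secondaries from a host such as donkey suit all three primaries.

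Saponin after formaldehyde generally preserves LAMP1 staining while admitting antibodies to the lumen, and total TRAP inside LAMP1 outlines would confirm access. Crowding near the nucleus could produce accidental overlap, though stacks and scoring of individual vesicles should limit that. Overexpression may alter sorting, but my question concerns these overexpressing cells. I'm fairly confident that none of this justifies spending scarce antibody on extra conditions.

I'll run the triple stain as designed on all three cultures, with the knockout and single-stain coverslips alongside and saponin present through the antibody steps as usual. From thirty coded stacks per culture, I'll report the fraction of cleaved-TRAP vesicles that are LAMP1-positive beside the fraction for total-only vesicles, treating each culture as one replicate.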